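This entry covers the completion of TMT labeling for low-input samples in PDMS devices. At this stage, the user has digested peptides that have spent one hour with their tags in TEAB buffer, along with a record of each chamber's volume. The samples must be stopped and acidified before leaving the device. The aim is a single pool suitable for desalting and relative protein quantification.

The acid is added while the sample still touches PDMS, where the customary hydroxylamine quench can lead to bubbling and darkening.

1. Substitute 200 mM Tris, pH 8, adding one third of the labeling volume. It consumes leftover tag and avoids the problem, even with TEAB.
2. Shake for one hour, because chambers mix slowly.
3. Acidify with an equal volume of 10% formic acid, giving 5% for desalting.
4. Inspect a blank run before using any new device, because the evidence covers one platform.

Hydroxylamine remains suitable when quenching and acidification both occur in tubes.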